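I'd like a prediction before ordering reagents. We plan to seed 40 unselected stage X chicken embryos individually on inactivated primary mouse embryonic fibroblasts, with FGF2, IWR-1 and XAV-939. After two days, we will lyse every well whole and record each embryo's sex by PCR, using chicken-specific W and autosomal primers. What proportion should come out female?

Carrying a feeder over from mammalian work can change what a culture becomes. In this medium, chicken blastoderm largely differentiates on primary fibroblasts, which is why people seeking stem-like colonies use the STO line.

For that to bias your answer, though, the measurement would have to depend on cell state, or you would have to keep only wells with good colonies. You are reading chromosomes from every well. A differentiated female cell still carries its W chromosome, and your primers ignore the mouse DNA.

Expect about half to be female, allowing for sampling variation. Your cells may well differentiate, but go ahead on the feeders you have.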